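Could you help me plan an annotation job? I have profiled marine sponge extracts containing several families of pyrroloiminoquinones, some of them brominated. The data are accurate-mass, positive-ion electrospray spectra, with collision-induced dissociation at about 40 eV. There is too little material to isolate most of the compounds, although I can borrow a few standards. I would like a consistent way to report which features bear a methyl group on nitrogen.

Build your assignments on precursor formulas and the masses of core fragments. Searching for losses of •CH₃ (15.0235 Da) or CH₄ (16.0313 Da) will overcall methylation, because methyl-free pyrroloiminoquinones give both, apparently by rearranging their shared core. Better mass accuracy cannot distinguish losses with identical formulas.

1. Determine your mass error from known compounds and correct for it.

2. Sort the features into likely classes. Unbranched makaluvamines tend to lose HCN and CH₃NO, while similarly small compounds losing CO suggest damirones. Ions at m/z 249–251 point toward discorhabdins, and one near 211.04 points toward tsitsikammamines.

3. Compare each feature with the unmethylated parent of its class. This is the decisive step: both the precursor and the fragments retaining the core should be heavier by CH₂, or 14.0157 Da. The calculated makaluvamine core pair is 188.0818 and 202.0975. The tsitsikammamine pair is approximately 145.03 and 159.05. Two-decimal values here may read slightly low.

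4. Account for other substituents. Add 77.9105 Da for each bromine an ion retains, and ask whether the extra carbon could belong to an O-methyl, an S-methyl or a side chain.

5. Report "putative N-methyl" when the formula and shifted fragments agree, or an N-methyl reference spectrum matches. Report "putatively unmethylated" when equivalent evidence favors a methyl-free compound, even one that loses •CH₃. Leave the remainder unassigned.

6. Borrow methyl-free makaluvamine I and N-methyl makaluvamine A, and verify that these rules distinguish them on your instrument. Disregard methyl-loss intensity unless several standards of each kind separate cleanly within a class.

Treat the outcome as provisional, since the supporting evidence is limited to one instrument, one energy and largely putative identities. Discorhabdins have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines lack the markers above. To state where a methyl sits, you will need NMR or a match to a standard's retention time and spectrum.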